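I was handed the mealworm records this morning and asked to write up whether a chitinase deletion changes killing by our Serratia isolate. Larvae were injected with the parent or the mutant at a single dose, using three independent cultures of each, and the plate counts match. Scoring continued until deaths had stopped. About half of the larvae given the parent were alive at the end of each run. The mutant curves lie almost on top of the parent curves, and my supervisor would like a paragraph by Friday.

Could the dose be hiding a defect? That happens when the parent kills every animal, so that a somewhat weaker strain can still overwhelm the host and look identical. Here about half survive the parent, which leaves plenty of room for a weaker mutant to spare more. Diluting further is unlikely to help, so I will analyze what I have. I will run a log-rank test stratified by run and report time to death and final survival with confidence intervals. If the test agrees with the plots, I will write that no attenuation was detected under these conditions.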